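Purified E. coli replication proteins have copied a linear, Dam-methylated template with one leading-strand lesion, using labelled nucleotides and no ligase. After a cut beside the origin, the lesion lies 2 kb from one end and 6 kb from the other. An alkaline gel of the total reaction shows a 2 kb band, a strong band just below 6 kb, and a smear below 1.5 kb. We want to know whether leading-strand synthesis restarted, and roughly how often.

Most people would first assign the bands by length and compare their intensities, and that is the right approach here.

More care is needed when restart is too rare to see and must be enriched through the resistance of its gap to restriction enzymes. Lagging-strand daughters can survive a cut about 20 nucleotides past the lesion and also pass a downstream duplex test. One then staggers sites out to about 85 nucleotides and examines the survivors' strands. In this case, the candidate strand is already strong in the total reaction. Nothing has been selected by resistance, so that source of error never enters.

The analysis follows from how each strand is made.

1. Predict the stalled strand. The origin-side cut gives leading strands a common start, so those stopping at the lesion measure 2 kb.

2. Predict the restart strand. Synthesis resuming after a gap of g kilobases and reaching the end gives 6 − g kb. Uninterrupted copying would give 8 kb.

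3. Account for the lagging strand. Without ligase, its Okazaki fragments remain separate and form the low smear, well away from the 6 kb position.

4. Verify the assignments. Both discrete bands should disappear with undamaged template. They should also disappear when an essential initiation protein is omitted, which excludes replication-independent labelling.

5. Measure the background-corrected intensities, S for the stalled band and R for the restart band, within the detector's linear range.

6. Convert signal to molecules. With uniform labelling and similar base composition, intensity is proportional to strand number times length. Each stalled fork contributes one 2 kb strand whether or not it restarts, so the fraction completing restart is [R/(6 − g)]/(S/2). For a small gap, this is approximately R/(3S).

Restart strands that have not yet reached the end fall outside the band, so check a later time point to see whether the fraction has levelled off. No additional restriction sites or enrichment are needed.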